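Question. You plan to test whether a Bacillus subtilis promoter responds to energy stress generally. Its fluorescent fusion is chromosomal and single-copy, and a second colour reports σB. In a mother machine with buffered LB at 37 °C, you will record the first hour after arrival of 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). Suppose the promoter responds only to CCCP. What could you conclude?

Model answer. Variable plasmid copy number, a familiar concern with fusions, does not apply to a single chromosomal insertion. The weakness is that specificity is being inferred from one brief window shared by different treatments. Effects that accumulate gradually can be invisible in such a window, however large they eventually become. Reactive bone ceramics may leave red blood cells intact in a short assay and destroy many by the next day.

Here the MPA recording would end before σB was substantially induced. A perfectly ordinary σB target could therefore be labelled CCCP-specific. We could conclude that the promoter responds to CCCP, but its response to MPA would remain unresolved.

The σB signal is half-maximal about 20 minutes after CCCP arrives and is transient. With MPA, this takes about 190 minutes, and the signal is sustained. Extend the MPA recording to at least 10 hours, imaging every 10 minutes. Locate the plateau in the σB colour, expected at roughly six to eight hours, and compare four to six baseline-subtracted promoter frames there with a DMSO control.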